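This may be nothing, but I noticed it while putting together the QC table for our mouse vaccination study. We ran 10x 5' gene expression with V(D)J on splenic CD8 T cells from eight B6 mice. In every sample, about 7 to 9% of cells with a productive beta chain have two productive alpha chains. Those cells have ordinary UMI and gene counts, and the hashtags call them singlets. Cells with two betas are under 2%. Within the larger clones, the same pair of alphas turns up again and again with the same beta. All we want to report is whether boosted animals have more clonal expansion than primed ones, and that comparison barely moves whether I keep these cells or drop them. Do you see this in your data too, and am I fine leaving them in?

Yes, leave them in. This is normal T cell biology, and 7 to 9% is well within the usual range for mouse 10x data. The alpha locus lacks strict allelic exclusion, so up to about a third of T cells carry two productive alpha rearrangements, and sequencing picks up fewer because alpha transcripts often drop out. Beta exclusion is much tighter, which fits your figure of under 2%.

The same two alphas recurring with the same beta is the best evidence that these are real, since random doublets wouldn't keep reproducing one combination. The ordinary UMI counts and singlet calls agree.

Just check that your clonotype definition doesn't split a clone according to whether one or both alphas were detected. Cell Ranger's grouping generally handles this, but exact matching on concatenated CDR3s downstream may not. Grouping within each mouse by beta V, J and CDR3 nucleotide sequence is an easy cross-check. It's reasonable to drop the two-beta cells as possible doublets.

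For the boosted versus primed comparison, use the mouse as the replicate and downsample to equal cell numbers if recovery differed much. A line in the methods saying that dual-alpha cells were retained, and that excluding them didn't change the result, will cover it.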